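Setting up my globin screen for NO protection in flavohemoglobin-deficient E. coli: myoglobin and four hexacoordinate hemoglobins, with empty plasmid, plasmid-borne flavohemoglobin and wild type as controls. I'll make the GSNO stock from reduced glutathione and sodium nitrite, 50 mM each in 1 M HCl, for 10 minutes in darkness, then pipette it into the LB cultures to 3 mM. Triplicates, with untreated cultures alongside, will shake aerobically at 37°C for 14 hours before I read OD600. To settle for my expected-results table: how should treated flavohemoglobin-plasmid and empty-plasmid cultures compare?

Let's sit inside a cell as the stock arrives. We are in LB near pH 7, and going from 50 mM to 3 mM GSNO means that 6% of our medium is now that stock. It was made in 1 M HCl and never neutralised, so we also receive about 60 mM acid. Nitrosation consumes only about 3 mM of that.

Can LB absorb it? Its peptides and amino acids buffer weakly, and we would need to stay above roughly pH 4.5 to grow. With this much acid, a rough estimate is pH 3 to 3.5, possibly lower. Within minutes, we are struggling to hold our cytoplasmic pH, and protein synthesis and division stall. Flavohemoglobin can oxidise NO to nitrate, but it cannot remove that proton load. Fourteen hours later we are still arrested or dead, whichever plasmid we carry. The untreated cultures received no acid, so they look healthy and make the failure resemble extreme NO sensitivity.

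What about leftover nitrite or oxidised glutathione? Equimolar nitrosation in acid is fast and nearly complete, so these should be minor and would do little at neutral pH. At pH 3, residual nitrite becomes toxic nitrous acid, but the HCl is already enough to stop us growing.

As written, then, our table should show little or no growth for both the treated flavohemoglobin-plasmid and empty-plasmid cultures, with no meaningful rescue. Wild type and the test globins should fail too. We should neutralise the stock on ice with NaOH to about pH 7 just before use, check its concentration by absorbance near 335 nm, and confirm the pH of the dosed LB, ideally buffered with MOPS. We should also give the untreated cultures a matching neutralised acid blank. With that change, we expect the flavohemoglobin plasmid to outgrow the empty plasmid, and an earlier reading or growth curve will catch the difference before the sensitive strain can recover.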